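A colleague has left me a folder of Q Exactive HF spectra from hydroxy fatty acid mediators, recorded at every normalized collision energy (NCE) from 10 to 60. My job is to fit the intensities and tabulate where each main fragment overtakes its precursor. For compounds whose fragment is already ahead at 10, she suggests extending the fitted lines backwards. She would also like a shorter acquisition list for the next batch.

What catches my eye is NCE 10 on an HF. Mediator intensities there often hold steady until about 18, so extending a curve backwards could invent a crossing. I'll plot the raw fractions, find where each compound starts changing beyond scan scatter, and fit from that edge upward. Only crossings above it get a number. Wherever the fragment already leads on the flat stretch, I'll write "unresolved". For the next batch, once I've confirmed the plateau, one setting inside it will do, with tight spacing just past its end.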